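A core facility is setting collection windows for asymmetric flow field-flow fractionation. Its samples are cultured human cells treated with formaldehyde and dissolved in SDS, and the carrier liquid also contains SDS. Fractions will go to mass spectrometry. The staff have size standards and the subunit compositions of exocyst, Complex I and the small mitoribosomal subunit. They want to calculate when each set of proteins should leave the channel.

Retention in the channel depends on diffusion, with smaller particles leaving first. The calculation therefore needs the particle that actually enters.

Picture subunits as points and crosslinks as lines. SDS removes noncovalent contacts, so a protein travels only with partners connected to it by lines. Its particle mass is the sum over that connected group. Define R as apparent mass divided by monomer mass. Complete linking gives an R of roughly assembled mass over monomer mass, while no linking gives about one.

Link formation depends on local reagent access and chemistry. Thus a large R for exocyst implies nothing about the mitochondrial matrix. Even with 6% formaldehyde for 30 minutes, expect small mitoribosomal proteins and most Complex I proteins to be monomers, which emerge early here. That expectation has limited support and needs a local check.

Calibrate in SDS, collect the whole run, and measure R for a known complex in each compartment before setting windows. Where R stays near one although native separation shows an intact complex, suspect insufficient crosslinking and rely on the native measurement.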